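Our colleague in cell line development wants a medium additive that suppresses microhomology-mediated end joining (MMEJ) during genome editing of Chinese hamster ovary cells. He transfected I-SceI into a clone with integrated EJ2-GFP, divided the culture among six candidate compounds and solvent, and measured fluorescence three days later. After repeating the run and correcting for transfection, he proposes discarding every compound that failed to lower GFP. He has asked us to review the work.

The discard list is premature, because every well received nuclease. If a compound makes the clone fluoresce without I-SceI, that extra signal can fill the gap left by inhibited repair, and a useful additive will look inert. Repeats and transfection correction cannot remove this bias. Evidence for the artifact is limited, so he needs to find out whether it occurs in his clone.

The essential addition is a plate without I-SceI, containing solvent and all six compounds at the original concentrations for three days. Compounds that leave background alone can keep their scores. Any that raise it appreciably relative to the nuclease-induced signal should be marked confounded. Subtracting each compound's own background is only a rough guide, since the signals may not be additive.

He should retest the confounded compounds as follows.

1. Linearize non-replicating reporter plasmids in vitro. For MMEJ, favor 6-base microhomologies recessed 10 bases from the break, for better polymerase theta dependence. Separate colors can track homologous recombination (HR), non-homologous end joining (NHEJ), and transfection.

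2. Pretreat for about two hours. For each treatment, transfect cut and intact reporters in parallel to correct for effects on expression.

3. Run flow cytometry at 24 hours, and verify that the cell cycle has not shifted.

4. Calculate F as the reporter's positive cell count times mean intensity, divided by that product for the transfection marker. Compare percent repair, 100 × F(cut)/F(intact), between compound and solvent.

5. Confirm that blocking polymerase theta removes most MMEJ signal, and that DNA-PKcs inhibition nearly eliminates NHEJ while raising HR and MMEJ. These checks validate the reporters but say nothing about a candidate's background.

Plasmids lack native chromatin and replication, and the exposure is shorter, so any promising additive still needs confirmation at the locus he intends to edit.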